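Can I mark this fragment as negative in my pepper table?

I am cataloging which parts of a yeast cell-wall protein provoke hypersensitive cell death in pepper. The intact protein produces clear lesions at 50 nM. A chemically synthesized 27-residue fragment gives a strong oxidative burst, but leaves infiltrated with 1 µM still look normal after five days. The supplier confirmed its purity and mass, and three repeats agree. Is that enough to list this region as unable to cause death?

No, because a segment that gives only a burst as a free peptide can still kill as a fusion. Express those 27 residues behind His-tagged maltose-binding protein (MBP), purify without cleaving, and confirm the mass. Infiltrate at 1 µM alongside the free peptide, identically purified MBP and the full-length fusion. List the region as inactive at that dose only if its fusion repeatedly matches MBP while the longer fusion kills. Evidence for this effect is limited to one protein family, so let that comparison decide. Your peptide remains useful for burst assays.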